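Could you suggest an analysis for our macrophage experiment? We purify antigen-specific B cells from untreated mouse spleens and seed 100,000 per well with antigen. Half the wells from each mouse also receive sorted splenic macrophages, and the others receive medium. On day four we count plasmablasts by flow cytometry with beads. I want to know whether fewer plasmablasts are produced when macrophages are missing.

Your wells all start with the same number of B cells, none exposed to a depleting drug. In animals, clodronate can cut overall B cell numbers and mimic a priming defect, which is when subsets need dividing by total B cells. That effect differs among laboratories, so measure it if you move into mice. Simply leaving macrophages out creates no such drug effect. Calculate plasmablasts per well as plasmablast events × beads added ÷ bead events, average the replicate wells, and compare log counts between conditions, paired by mouse.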